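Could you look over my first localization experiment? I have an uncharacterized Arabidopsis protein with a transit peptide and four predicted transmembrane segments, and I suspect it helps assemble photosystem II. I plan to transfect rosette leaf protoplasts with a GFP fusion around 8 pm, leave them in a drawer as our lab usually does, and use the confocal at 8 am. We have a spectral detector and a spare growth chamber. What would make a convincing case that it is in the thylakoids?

Where a thylakoid membrane protein appears in protoplasts can depend on whether the cells get light after transfection. In your drawer, import will continue, but the fusion could accumulate in the stroma and give you a clear picture of the wrong compartment. Build the experiment around a lit plate and a dark one.

1. Set the spare chamber to 12 hours of light starting at 8 pm, and raise your donors there. Incubation will then fall in their day, which gives more healthy protoplasts.

2. Co-transfect an inner envelope marker, since both stroma and envelope correlate poorly with chlorophyll. Prepare cells expressing a soluble stromal marker too.

3. Wash the cells and divide each sample between two plates in W5. Leave both at 22 °C for 12 hours, one under the chamber lights and one covered. No best intensity is known, so begin with what the plants grew under.

4. Image around 16 cells per condition, unmixing GFP from chlorophyll. Calculate the fusion's Pearson correlation with chlorophyll and with the envelope marker. Against chlorophyll, expect about zero for stroma and about 0.7 for thylakoids. An envelope protein should match chlorophyll weakly and its marker strongly.

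5. Compare the plates. If light puts your fusion on chlorophyll and leaves the stromal marker distinct, base your assignment on the lit cells. If the plates match, use either condition from then on.

Should you end up with only dark-incubated cells, give them five hours of light before imaging, although this rescue is less well documented. Adding cycloheximide as the lights come on tests whether protein already made is moving.

The drawer will be useful if you later make truncations, because darkness simplifies the outcome to envelope retention or stromal release. Recheck any released construct in light.

The light requirement rests on one overexpressed protein, SCY1, and its truncations, so yours may differ. Even excellent overlap shows only association, and you will need biochemical tests to establish insertion.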